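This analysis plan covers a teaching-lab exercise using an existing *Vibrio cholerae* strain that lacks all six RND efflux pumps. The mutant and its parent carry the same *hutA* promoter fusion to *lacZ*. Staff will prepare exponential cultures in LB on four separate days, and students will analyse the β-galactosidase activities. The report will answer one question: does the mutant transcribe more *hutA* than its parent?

The usual approach is to read the one reporter, which falls short when the conclusion concerns iron. In this mutant, the envelope stress regulator CpxR raises *hutA* while other Fur targets show no clear change. A claim of starvation would therefore need several targets and *cpxR* deletions of both strains. Our question, however, concerns only *hutA* transcription, and an increase is real whichever regulator produces it. We will use the single fusion, normalise activity to culture density, and report the ratio of mutant to parent with a confidence interval across days.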